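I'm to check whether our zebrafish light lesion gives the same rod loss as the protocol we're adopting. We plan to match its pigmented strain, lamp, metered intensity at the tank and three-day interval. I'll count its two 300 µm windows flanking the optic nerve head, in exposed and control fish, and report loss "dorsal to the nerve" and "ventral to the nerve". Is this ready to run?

An ageing bulb would be the obvious concern, but we're matching intensity at the tank with a meter. I pause longer over sorting damage by a landmark. If an off-centre structure is taken for the middle, anything lying between it and the middle ends up in the wrong half. The zebrafish nerve is ventral, so a mostly ventral rod lesion can be called dorsal that way.

That error requires a claim about halves, though, and I'm making none. I'm comparing two defined patches with the same patches in an earlier protocol, and my labels say exactly where they are. The nerve is the right reference for finding them again.

It's ready. I'll place the 300 µm windows as specified, count rods against the matching control windows, and report them under the planned labels.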